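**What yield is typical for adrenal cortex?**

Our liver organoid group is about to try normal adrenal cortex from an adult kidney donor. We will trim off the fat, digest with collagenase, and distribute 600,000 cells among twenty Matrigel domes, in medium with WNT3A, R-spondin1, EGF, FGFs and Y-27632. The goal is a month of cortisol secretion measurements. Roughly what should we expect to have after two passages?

**Best answer**

You are carrying a scaffold over to a new tissue, and its success depends on where organoids come from in that tissue. In familiar epithelial cultures they are largely the offspring of individual founder cells, which are happy to be enclosed. Other organoids are gatherings of cells that cannot multiply much alone. Enclosure probably frustrates the gathering, even when all the right signals are present.

Adrenocortical organoids from adults are gatherings. In your domes, expect adherent growth, followed by the loss of most cells when you passage. I can't give a reliable percentage, but you will likely hold fewer cells than you began with, and might wrongly decide that this tissue cannot be expanded.

It can be, for a while, if the cells are free to self-assemble in suspension. Divide the same 600,000 among twenty wells of a 24-well plate, with no matrix at all. Beforehand, coat the wells with 1.6% Pluronic F-127 in PBS for two hours at room temperature and wash them twice. Change the medium every three days, taking care to keep whatever floats. Expect aggregates within a week and rapid expansion until about passage three, and collect the organoids for your secretion measurements by then.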